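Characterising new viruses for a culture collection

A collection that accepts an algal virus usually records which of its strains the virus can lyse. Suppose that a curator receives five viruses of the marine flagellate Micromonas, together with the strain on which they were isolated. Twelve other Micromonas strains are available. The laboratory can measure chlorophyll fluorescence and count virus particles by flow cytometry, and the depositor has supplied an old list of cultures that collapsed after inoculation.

The curator should test each strain both in liquid and in soft agarose. A virus may clear a lawn of cells that appear unharmed in a flask, and occasionally the opposite happens. With less susceptible Ostreococcus hosts, liquid testing can miss roughly half of the plate positives. The cause is unsettled, and the size of the gap in Micromonas must be found by running both assays. Neither extra flasks nor a check on the isolation host will do, since highly susceptible cells tend to lyse either way.

1. Divide each exponentially growing starter between the two formats. Use one lysate per virus, and match light and temperature.
2. Embed cells in medium containing 0.15% agarose and apply duplicate 3 µl spots. At seven days, grade clearing as strong, small or turbid, or absent.
3. Start liquid cultures at about 10^6 cells and 10^7 particles per ml. For about fifteen days, divide their fluorescence by that of uninfected controls. Examine the entire curve for slow decline or regrowth.
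4. Count particles in all cultures and compute ln(final concentration / initial concentration). Virus can accumulate without visible lysis. Verify increases by titrating on the isolation host against a cell-free control.
5. Retest discordant pairs with a dilution series. Discrete plaques at high dilution indicate propagation, which clearing by undiluted lysate does not establish.
6. Enter plate lysis, liquid lysis and virus production in separate catalogue fields. Mark reproducible conflicts "assay-dependent" and double negatives "no detected lysis".

Reference viruses belong in the same run, and the depositor's scores need retesting, because patterns can shift as hosts, viruses or procedures change. Some strains may fail to grow in agarose. For these, try several doses in liquid and state that the entry applies to liquid culture only.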